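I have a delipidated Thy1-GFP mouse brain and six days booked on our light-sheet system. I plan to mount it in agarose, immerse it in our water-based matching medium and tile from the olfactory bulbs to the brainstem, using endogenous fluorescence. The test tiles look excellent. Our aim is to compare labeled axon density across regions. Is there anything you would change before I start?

A quick analysis could report sparse brainstem axons merely because those tiles came last. GFP fades at room temperature even with the laser off.

Add 1 g of EDTP (Quadrol) per 99 g of medium, recheck the refractive index and equilibrate the brain in darkness. Keep that concentration in the agarose and immersion bath to prevent washout. This brightens GFP and slows its decline.

The benefit over days is poorly quantified, so rehearse on neighboring slices with and without it. Keep exposure low, and revisit your opening tile on day six to check for dimming.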